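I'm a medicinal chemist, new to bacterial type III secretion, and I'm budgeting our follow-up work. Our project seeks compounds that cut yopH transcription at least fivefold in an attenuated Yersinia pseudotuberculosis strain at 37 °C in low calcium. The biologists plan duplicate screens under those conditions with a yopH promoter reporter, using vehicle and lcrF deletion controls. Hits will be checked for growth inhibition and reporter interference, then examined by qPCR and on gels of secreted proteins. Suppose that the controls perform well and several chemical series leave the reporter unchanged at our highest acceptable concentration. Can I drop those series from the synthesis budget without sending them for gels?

The goal is a fivefold fall in yopH transcription, so I need to ask whether a compound could achieve that while leaving the reporter flat. A stable reporter protein can preserve signal made before dosing, but in the usual format, with compound present as induction begins, that contribution is small. Compounds can also fluoresce or stabilize a reporter enzyme. However, cancelling a fivefold drop almost exactly, across analogues and in duplicate, would be quite a coincidence.

Low calcium medium commonly contains a chelator and extra magnesium, which could alter compound availability or entry. Those are the conditions in which the project requires activity, though, so failure there still counts. A plasmid-borne promoter might titrate regulators, but good separation between vehicle and the lcrF deletion shows that the reporter still depends on the relevant activator.

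What could gels add? They might reveal a compound that blocks secretion without changing transcription. In Yersinia, blocking secretion generally retains negative regulators such as LcrQ and lowers yop expression, so many secretion inhibitors should register in this screen anyway. Any that escaped that feedback would still miss the stated transcriptional goal. Poor penetration or efflux could hide activity against an isolated target, but gels from the same cells would share that limitation.

I can't see a likely gel result that would change the decision. Yes, I am fairly confident that those series can come out of the synthesis budget without gels, with follow-up reserved for the hits as planned.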